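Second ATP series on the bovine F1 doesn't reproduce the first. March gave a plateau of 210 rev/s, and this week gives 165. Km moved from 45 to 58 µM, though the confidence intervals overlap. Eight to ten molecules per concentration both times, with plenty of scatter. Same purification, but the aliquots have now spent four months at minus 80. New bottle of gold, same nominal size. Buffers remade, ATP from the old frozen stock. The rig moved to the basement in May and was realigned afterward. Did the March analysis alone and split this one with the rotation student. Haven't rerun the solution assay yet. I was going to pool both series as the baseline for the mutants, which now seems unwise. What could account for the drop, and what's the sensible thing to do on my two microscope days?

I'd suspect the analysis first, then a colder basement, then the materials. Including more pauses lowers the speed, keeping only clear circles can favor slow beads, and angle tracking may lose turns if realignment left the traces noisier. Three or four degrees could also explain the whole 21 percent drop. The Km shift needs no explanation yet. Don't pool the series.

1. Before the microscope days, analyze both series blind with one set of rules, and have the student score the same subset. Track every single bead, ring or not, and compute the power spectrum of x + iy. Select rotors by their excess of forward over reverse power, and read speed from that difference's peak. Check frame rates against timestamps, and bootstrap by molecule to see whether the drop exceeds the scatter. Run the solution assay at the March temperature with old and fresh ATP, and check buffer pH and magnesium.
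2. On day one, measure temperature at the coverslip, and check that almost no beads pass your selection without ATP. Record 15 to 20 molecules at saturating ATP, both at basement temperature and at your best estimate of March's. If warming restores the March speed, you're done troubleshooting.
3. On day two, if it's still slow, swap in fresh ATP with a regenerating system, then the old gold or another lot. ADP buildup causes pauses, while larger or clumped gold adds drag. Otherwise, spend the day repeating the titration.

If bulk activity is down even with fresh ATP, or nothing restores the speed, purify again, though four months at minus 80 is usually harmless. For the mutants, run wild type alongside each one at a controlled temperature and use that as your baseline.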